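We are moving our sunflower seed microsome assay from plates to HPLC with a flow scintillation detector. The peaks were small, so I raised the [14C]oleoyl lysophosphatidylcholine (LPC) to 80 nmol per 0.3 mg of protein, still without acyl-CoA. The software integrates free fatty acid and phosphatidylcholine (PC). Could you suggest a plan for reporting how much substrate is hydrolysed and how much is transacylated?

A quick ratio of those peaks could understate transacylation, because excess LPC can favour hydrolysis. Quantify endogenous LPC per tube, E, by gas chromatography of the isolated lipid's methyl esters. Then repeat with a dose, A, at or just under E, using higher specific activity to enlarge the peaks. The dose threshold is unknown, so check 0.5 to 5 times E. Integrate diacylglycerol too and add it to PC, from which it probably arises. For absolute amounts, use stock specific activity times A/(A + E), or you will report about half the true values.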